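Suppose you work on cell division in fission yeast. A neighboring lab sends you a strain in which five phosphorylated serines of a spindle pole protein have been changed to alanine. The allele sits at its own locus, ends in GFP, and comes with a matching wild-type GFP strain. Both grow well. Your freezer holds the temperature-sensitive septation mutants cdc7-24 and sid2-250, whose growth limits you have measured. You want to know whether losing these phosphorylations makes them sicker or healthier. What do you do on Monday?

You start building a strain with those five substitutions and nothing else. The crosses can wait.

If you cross the gift, you test the alanines and the GFP together, and that combination can push growth in the opposite direction from the alanines alone. Some of you will point to the wild-type GFP strain. But what does it tell you? It tells you whether the normal protein tolerates GFP. An effect that needs both the tag and the mutation can never appear in that control.

So use the gift as a PCR template, and amplify the mutated region, stopping short of the tag. Put a counterselectable marker such as ura4 into the native gene of your own ura4-deleted strain, replace it with the fragment, and select on 5-FOA. Do this in a diploid if disrupting the gene hurts growth. Then sequence the entire gene, because recombination may bring in only some of the alanines, and look for the native stop codon. Check that the allele still has the cellular defect attributed to it.

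Now you may cross. Germinate the spores at a permissive temperature, identify the unmarked allele by PCR or sequencing, and confirm that the septation single mutants are still temperature-sensitive. Spot tenfold dilutions of several independent doubles beside their single-mutant siblings, with a known enhancer if you have one. Incubate below each growth limit to see enhancement, and above it to see suppression. To say anything about when cells septate, you must also follow synchronized cultures.

How common is such a reversal? We don't know. The warning comes from one budding yeast allele, net1-6cdk, and rests partly on unpublished work, so keep your GFP strains for microscopy. You can test your own case by comparing wild type and mutant, each with and without GFP, in the septation mutants.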